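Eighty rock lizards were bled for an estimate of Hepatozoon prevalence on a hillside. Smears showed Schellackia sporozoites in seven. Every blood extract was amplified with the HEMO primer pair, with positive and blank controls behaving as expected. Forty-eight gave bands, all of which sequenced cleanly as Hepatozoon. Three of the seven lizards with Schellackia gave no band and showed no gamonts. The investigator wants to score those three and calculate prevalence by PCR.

The primers here are the HEMO pair, which is specific for hemogregarines. The scoring follows from what can be copied in the tube.

A sequence trace mostly represents whichever product dominates the reaction. For one parasite to hide another in this way, the primers must amplify both and favor one. That happens with HepF300/HepR900, where Schellackia can outcompete Hepatozoon, and a Schellackia read then calls for an independent test.

Schellackia is an eimeriorinid, outside the group that HEMO targets. It supplies no competing product in these reactions, so the three lizards have already had an appropriate test. Their missing bands mean the same as anyone else's, and they are scored as Hepatozoon not detected, with no extra assay.

Each animal thus contributes one usable result, and prevalence is simply positives divided by animals tested:

P/N = 48/80 = 60%.

The usual binomial standard error is the square root of (0.60 × 0.40/80), or about 5.5 percentage points. Report the figure as prevalence detected by conventional PCR, which can miss very light infections.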